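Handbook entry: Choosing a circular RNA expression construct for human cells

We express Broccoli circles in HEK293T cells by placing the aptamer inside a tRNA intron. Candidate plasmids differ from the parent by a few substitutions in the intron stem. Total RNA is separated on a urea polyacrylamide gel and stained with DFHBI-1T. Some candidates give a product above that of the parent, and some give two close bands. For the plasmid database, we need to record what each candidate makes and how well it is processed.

Sequence the junction of every shifted circle before recording anything about its size or splice sites. Small circles can stay partly folded in urea, so a few substitutions may slow one without adding a nucleotide. Judging by band height could make you discard a good plasmid.

1. Enter "slower migration, cause undetermined" for now. Leave out any mention of altered cleavage, because later users will take it as a finding.
2. Write out the circle expected from the usual cuts. This is your reference, and it shows which substitutions stay in the product, where they could affect folding.
3. Reverse transcribe parent and candidate RNA, and amplify with divergent primers. Look for products spaced one circle length apart, since repeated copying around the template supports circularity.
4. Sequence the junctions and align each to its own precursor. This is the deciding step. Added exon bases or missing intron bases reveal changed boundaries, whereas matching junctions argue against moved cuts however clear the shift.
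5. For paired bands, sequence several clones or each excised band. One junction can give two bands, but a bulk read could also hide a minor product.
6. Calculate circle / (circle + precursor) from the signals in each lane, across biological replicates, because processing can decline while the cuts stay put. Compare both bands with a loading control, since precursor decay inflates the fraction.
7. Run precursors transcribed in vitro, staining with DFHBI-1T and then a total RNA stain. A dye-to-total ratio below the parent's suggests a misfolded aptamer, which would distort step 6.

If the junctions agree, enter "no splice site change detected," with conformation or base modification as the leading, unproven explanations. Little is known about how common or large these shifts are, and some mutations may really move a cut, so one candidate's sequence cannot clear another.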